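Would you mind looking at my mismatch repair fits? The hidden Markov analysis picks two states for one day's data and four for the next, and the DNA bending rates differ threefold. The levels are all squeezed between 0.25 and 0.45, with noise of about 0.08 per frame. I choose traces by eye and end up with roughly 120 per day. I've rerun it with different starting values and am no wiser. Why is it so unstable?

Your levels are probably too close to resolve. Four states would sit about 0.07 apart, below your noise, so small differences in trace selection change the state count and the rates. New starting values can't fix that.

- Select by fixed rules (single-step bleaching, steady total intensity, minimum length), since choosing by eye favors dynamic traces.
- Fit both days globally with two states and shared levels, then bootstrap each day's rates. If they still disagree, check protein activity, nucleotide and temperature.
- Simulate two- and four-state traces with your noise to see whether the analysis can distinguish them.
- Aim for noise near 0.04 with more light, or bin four frames if dwells are much longer than that.

Failing that, move the dyes so bending spans roughly 0.3 to 0.7. A few base pairs may be enough, since that also turns a dye around the helix. Compare two or three acceptor positions and use the widest reproducible range for kinetics.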